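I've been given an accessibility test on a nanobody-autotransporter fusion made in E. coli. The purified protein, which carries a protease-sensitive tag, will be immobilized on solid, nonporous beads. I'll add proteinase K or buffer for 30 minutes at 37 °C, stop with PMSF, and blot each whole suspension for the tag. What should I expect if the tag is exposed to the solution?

Reading a disappearance makes me wary, because treatments can remove things beyond their remit. A yeast granule protein can seem absent, probably having come loose during lysis, even as standard markers remain. With this kind of fusion in bacteria, protease can breach the envelope and digest nearly half the soluble periplasmic protein while OmpA looks almost untouched, so internal fusion counts as exposed.

But that needs a barrier with protein behind it. My beads have no envelope and no interior that protein can occupy, so there is no hidden pool to leak into. An exposed tag should give a much weaker band than the buffer control. I'll run the digestion as planned, divide treated by mock signal, and read the loss as fusion accessible to the protease.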